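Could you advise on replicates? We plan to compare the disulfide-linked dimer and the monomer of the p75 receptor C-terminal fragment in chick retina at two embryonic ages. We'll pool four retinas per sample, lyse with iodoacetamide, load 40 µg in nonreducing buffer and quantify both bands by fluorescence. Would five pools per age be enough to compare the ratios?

Your ratio counts only protein that reaches two positions on a gel, after a deliberately incomplete disruption. Anything still clumped runs elsewhere, and if one form suffers more, every replicate repeats the bias.

The p75 fragment can smear and lose monomer without reductant, probably by aggregating. I would suspect this in chick too. It could inflate your ratios, perhaps unequally at the two ages, so settle the buffer before the sample size.

Run a spare lysate first. If it smears, compare 0%, 1% and 5% β-mercaptoethanol, with empty lanes between. In the established method, 1% clears the smear yet keeps the transmembrane Cys257-linked dimer, though the evidence is limited. Go lower if your dimer vanishes, or slightly higher if smear remains. Then prepare a few independent pools with that concentration and identical heating, and calculate the replicates from their scatter.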